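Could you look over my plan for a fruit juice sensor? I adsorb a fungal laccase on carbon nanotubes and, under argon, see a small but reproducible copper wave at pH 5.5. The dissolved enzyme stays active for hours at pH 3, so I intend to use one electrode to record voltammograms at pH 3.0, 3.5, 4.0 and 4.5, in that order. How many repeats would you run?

Your evidence of acid tolerance comes entirely from dissolved enzyme, and your harshest buffer comes first. On carbon, that exposure could permanently inactivate the laccase, apparently by deforming it while it stays attached. Every repeat would then measure a damaged electrode. This is sparsely documented and some proteins escape it, so test yours before choosing replicate numbers.

Finish your essential measurements at pH 5.5. Then work downward in half units with a new electrode for each value, scanning at 5.5 before and after. Divide the final baseline-subtracted peak area by the initial area, and compare that ratio with an electrode given identical exchanges at 5.5 throughout. Spend your repeats where the wave stays clear and the ratios agree.

If a wave collapses, assign it no potential, and discard the electrode unless it recovers. Check solution circular dichroism and visible spectra at that pH, then retry under a dialysis membrane and with added salt. Continued loss despite normal spectra implicates the surface. Another electrode material might reach juice acidity, but it will need its own recovery test.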